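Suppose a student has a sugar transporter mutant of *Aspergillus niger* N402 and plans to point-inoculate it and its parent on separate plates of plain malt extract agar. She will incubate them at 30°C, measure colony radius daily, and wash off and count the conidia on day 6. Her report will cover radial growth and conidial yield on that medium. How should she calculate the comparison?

Start with what produces each reading. Hyphae advance at the colony edge, so during steady extension the radius follows r = a + kt. The slope k is the radial growth rate.

Conidia accumulate over the colony surface. A suspension of concentration C, corrected for dilution, and volume V contains CV conidia. A smaller colony can yield fewer simply through having less surface, so divide by area to obtain Y = CV/(πr²).

Dividing the mutant's k and Y by the parent's values then expresses each trait relative to normal. This works when the parent displays the trait under the chosen conditions. It breaks down for sclerotia if the parent scores zero, which is why N402 sclerotium comparisons use separate malt extract plates containing 1% Triton X-100.

Her report, however, concerns only extension and conidia, and N402 displays both on plain agar. Detergent-free plates are the correct ones for those measurements. She should proceed as planned, calculate both ratios within each independent run, and report their means and spread.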